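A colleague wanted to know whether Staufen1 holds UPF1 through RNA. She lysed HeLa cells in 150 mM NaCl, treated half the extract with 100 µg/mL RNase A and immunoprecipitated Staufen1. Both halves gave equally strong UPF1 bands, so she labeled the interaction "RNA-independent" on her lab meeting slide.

The label is premature, because RNA inside a compact messenger ribonucleoprotein can survive this treatment and keep bridging proteins. High salt can make it accessible. She should digest at 450 and 600 mM NaCl alongside 150 mM, with an enzyme-free tube at each concentration, and then compare UPF1 per unit of Staufen1 within each pair. If RNase removes UPF1 only at high salt, the bridge was protected RNA. Persistence throughout supports her label without proving direct contact. If salt alone removes UPF1, that pair is uninformative, and she should try an intermediate concentration.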